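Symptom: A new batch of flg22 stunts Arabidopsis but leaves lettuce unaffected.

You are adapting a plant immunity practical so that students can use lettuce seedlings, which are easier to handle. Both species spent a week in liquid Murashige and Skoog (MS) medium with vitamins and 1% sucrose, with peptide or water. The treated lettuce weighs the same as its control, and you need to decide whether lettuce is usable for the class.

Most people would first add more peptide or try another plant. Neither tests whether the medium is concealing a response. In poppy, 1% sucrose can mask flg22 growth inhibition, whereas Arabidopsis responds despite it. Your control therefore shows only that the peptide is active. Lettuce may or may not behave like poppy, so test the sugar directly.

Set up four groups by crossing 0% and 1% sucrose with water and 5 µM flg22, using at least eight seedlings in each. Keep MS strength and any medium changes identical. Weigh after five to seven days, and calculate percent inhibition within each medium as 100 × (1 − mean treated weight / mean mock weight). Repeat with a fresh sowing.

If the sucrose-free medium gives healthy controls and repeatable inhibition, use it for the class. If neither medium works, look for a reactive oxygen burst in leaf discs with luminol before describing this lettuce as insensitive. The Arabidopsis version of the practical can stay as it is.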